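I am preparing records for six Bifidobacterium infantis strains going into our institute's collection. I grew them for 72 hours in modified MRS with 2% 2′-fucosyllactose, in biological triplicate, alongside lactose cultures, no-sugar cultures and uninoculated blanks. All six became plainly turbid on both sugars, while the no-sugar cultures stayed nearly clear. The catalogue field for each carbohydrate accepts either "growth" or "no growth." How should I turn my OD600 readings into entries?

The usual first move is to compare each strain with its own no-sugar control, and that is the right analysis here.

The choice of 2% becomes a concern when final OD is used to rank strains or call them weak or moderate. Biomass can fall at higher oligosaccharide concentrations, so those judgments need a concentration series. Your catalogue asks only whether growth occurred, and your cultures grew plainly. A higher yield at some other concentration would produce the same entry, so you can work with the readings you have.

1. Check that the uninoculated blanks stayed clear. Subtract the matching blank from each culture's final OD600, so that the colour of the medium does not count as growth.

2. Look at the lactose cultures for each strain. Their growth confirms that the inoculum was viable and that the medium and incubation conditions were suitable.

3. Look at the no-sugar cultures. These show how much growth came from the base medium and anything carried over with the inoculum.

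4. For each biological replicate, calculate net growth as the corrected OD on 2′-fucosyllactose minus the corrected OD without sugar. Summarize the three differences with their mean and standard deviation.

5. Apply the collection's usual criterion for a positive result, checking that all three replicates stand clearly above the control and its scatter. Enter "growth" for each strain that passes. From your description, all six should do so. If a replicate disagrees, check for a handling error and repeat that strain under the same conditions.

6. Save the readings in your laboratory record, together with the medium, substrate source, 2% concentration and 72-hour incubation, so that someone else can reproduce the test.

Once those checks are complete, you can submit the entries.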